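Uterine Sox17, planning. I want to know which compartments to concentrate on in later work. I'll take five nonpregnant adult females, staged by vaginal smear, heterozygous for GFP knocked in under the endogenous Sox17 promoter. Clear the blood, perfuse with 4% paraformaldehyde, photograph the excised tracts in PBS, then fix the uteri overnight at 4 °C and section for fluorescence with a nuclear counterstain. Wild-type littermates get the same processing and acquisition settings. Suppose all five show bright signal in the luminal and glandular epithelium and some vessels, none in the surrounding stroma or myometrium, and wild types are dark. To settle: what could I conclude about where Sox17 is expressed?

I could conclude that the Sox17 locus is active in the luminal and glandular epithelium and in some vessels of the nonpregnant adult uterus, with no detectable expression in stroma or myometrium. Later work should concentrate on the two epithelial compartments, with the vessels as a secondary site.

The knock-in places GFP under the gene's own regulatory elements, so it should follow normal Sox17 transcription. Uterine autofluorescence could in principle mislead me, but identically processed wild types would show it too, and they are dark. Clearing the blood further reduces background in vessels. Sections with a nuclear counterstain let me assign the signal to compartments, and agreement across five staged females is ample for such a clear qualitative pattern.

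GFP can persist after transcription stops, which blurs the timing of expression but would not move the signal from one compartment to another. The vascular signal also fits the known expression of Sox17 in endothelium. I'll record the cycle stage with each image and score luminal and glandular epithelium separately from here on.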